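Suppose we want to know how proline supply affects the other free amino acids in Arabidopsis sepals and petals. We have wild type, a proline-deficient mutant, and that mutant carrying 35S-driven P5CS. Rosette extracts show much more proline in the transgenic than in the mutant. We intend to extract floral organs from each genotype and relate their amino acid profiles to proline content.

Write floral proline roughly as P = B + T, where B is the mutant background and T is the transgene's contribution. The experiment requires a substantial T in flowers, but rosette assays establish it only in leaves. Around flowering, apparent silencing can drive T toward zero. Unstressed plants then offer no contrast, and excluding silenced lines may exclude everything.

We therefore need to recover T. Watering with 100 mM NaCl twice weekly, from flowering onset through final harvest, can restore floral proline. It is unnecessary if floral expression and proline persist unaided.

Salt can also change B, for instance by inducing native P5CS1. Hence we grow every genotype with and without salt and estimate:

T = P(salted transgenic) − P(salted mutant).

Using at least three samples per group, require a clearly positive T and transgenic proline near unstressed wild type. Then compare amino acids between those same salted groups, in flowers formed during treatment.

This is bookkeeping, as the mechanism is unknown and the evidence comes from one group. Verify recovery in sepals and petals themselves, and check promoter location with GUS.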